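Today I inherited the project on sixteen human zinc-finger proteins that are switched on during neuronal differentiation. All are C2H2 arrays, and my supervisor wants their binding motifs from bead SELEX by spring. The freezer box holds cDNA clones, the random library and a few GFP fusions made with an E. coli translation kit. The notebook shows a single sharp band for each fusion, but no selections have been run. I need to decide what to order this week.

I should order wheat germ extract and make all sixteen in it. I can hope for eight or nine motifs that way, while the bacterial kit would probably give me one or two. Switching to human cell lysate feels natural, but would bring only about three. The sharp bands in the notebook show that protein was made, which is equally true of most preparations that never enrich anything. A strong GFP reading would tell me no more.

I will subclone into an SP6 wheat germ vector with eGFP at the N terminus, preparing both the whole protein and the fingers alone for the big ones. Each selection consumes 5 µL of high-yield coupled transcription-translation reaction per cycle, so sixteen constructs over four cycles need 320 µL before repeats and controls.

For every selection I will charge 1 µL of protein G magnetic bead slurry with anti-GFP antibody. Beads and plates get 15 minutes in BSA and a wash. Protein capture takes one hour at room temperature, after which I wash off the extract and template. The library then binds for another hour in a gentle pH 7 buffer containing zinc and about 140 mM KCl, followed by thorough washing. Whenever I amplify, I will add new primers and nucleotides for one final cycle, and I will use mung bean nuclease against single-stranded artifacts.

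I will believe an enriched motif once a different assay supports it, or a repeat selection if that is all I can manage. Recognition-code agreement is welcome but optional, and two motifs from one protein could reflect different fingers.

My forecast is loose, since tags and protocol differences may explain some of the gap between sources. Matched constructs run together with known binders would test it here. Anything that fails, or seems to need a mammalian partner or modification, can go into lysate afterward, though it may simply lack specificity.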